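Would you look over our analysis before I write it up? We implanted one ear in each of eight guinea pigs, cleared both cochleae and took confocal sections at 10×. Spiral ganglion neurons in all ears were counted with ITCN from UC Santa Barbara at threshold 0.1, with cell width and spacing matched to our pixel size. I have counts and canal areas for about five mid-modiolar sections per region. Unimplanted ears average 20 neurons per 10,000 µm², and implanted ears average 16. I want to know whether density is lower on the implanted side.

The usual approach is to convert the detections directly to densities and compare the ears, and its weakness is that it trusts each detection to be a neuron. That fails with the ITCN version from the official ImageJ website, which reportedly lacks a threshold setting, runs at 0.0 and gives around 1.6 times the manual count. You used the Santa Barbara version at 0.1 throughout, so that cause of overcounting is absent and you can proceed normally.

1. Keep the counts as they stand. The 0.63 multiplier is meant for counts made at 0.0, and it would push yours more than a third too low.
2. Confirm that the outlines follow Rosenthal's canal, and drop any sections darkened by the electrode's shadow.
3. Work out each section's density as 10,000 × count / area in µm². Average within regions and then within each ear, treating both sides alike.
4. Make the routine check against a human observer. Ask someone who has not seen the results to count a selection of the same outlines from every turn, and divide their total by the plug-in's. Expect a ratio close to one. Calibrate the turns individually if you intend to compare regions.
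5. Subtract the unimplanted density from the implanted density for each animal. Give the mean difference with its confidence interval, and use a paired t-test if the differences look reasonably normal. Your sample size is eight, because sections from one animal are not independent.
6. Record where the plug-in came from, the threshold and size settings, and whether any calibration was applied.

Your control mean is what one would expect for unimplanted guinea pigs, and it is well below the value of 30 that would call for another look at the settings. The implanted side is 20% lower on average, and the paired analysis will show how precisely you have estimated that reduction.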